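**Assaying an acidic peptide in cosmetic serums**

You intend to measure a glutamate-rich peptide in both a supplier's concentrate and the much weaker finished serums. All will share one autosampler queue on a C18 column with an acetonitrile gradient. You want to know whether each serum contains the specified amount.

**Possible fault:** Peptide from the concentrate could be counted in the next serum. Such carry-over has been described for an acidic 33-residue peptide on C18 with trifluoroacetic acid, particularly with little or no protamine present. Your ingredient needs its own test.

**Tempting fix:** Do not rely on extra acetonitrile. Ending at 98% reportedly leaves that peptide's carry-over in place.

**Check:** Run blanks after concentrated injections. Begin without protamine, because it may coat the system. Inject a blank and confirm it is clean, then run the top standard, water and finally 75 µg/mL protamine alone. Look for peptide in the last two.

**Remedy to try:** When both blanks have cleared, repeat with 75 µg/mL protamine in the standard. It passes if evident carry-over becomes negligible or the standard's area rises, provided mixtures stay clear and peaks stay separate.

**Action:** If it passes, add that concentration to every standard and sample, and verify recovery in one serum. If it fails, omit protamine, try needle washes for any residue, and hold the serums until the blank after the concentrate is clean.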